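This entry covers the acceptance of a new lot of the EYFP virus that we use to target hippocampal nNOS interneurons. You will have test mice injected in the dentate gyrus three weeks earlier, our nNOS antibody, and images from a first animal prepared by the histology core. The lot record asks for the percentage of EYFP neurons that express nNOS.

Most people request the standard 4% paraformaldehyde perfusion, then trim the post-fix if staining disappoints. That concentration can cost about half the positive somata, and trimming may not restore them.

1. Fix briefly in 1% paraformaldehyde in 0.1 M phosphate buffer, pH 7.4. Exclude 4% even from perfusion, because it probably masks the epitope.
2. Try immersing fresh blocks for one, two and four hours at 4°C, since the timing is unvalidated. Adopt the shortest that keeps EYFP and morphology intact throughout.
3. Rinse promptly, cryoprotect, freeze and section at about 50 µm, because the blocks will be soft.
4. Include 4% sections with the same stimulation history in the run, as the benefit varies.
5. Score thin confocal planes, because neighboring pyramidal cells now stain too and cannot be negative controls.
6. Record the fixation and 100 × double-positive somata / EYFP somata per mouse. This is a floor, since it omits staining confined to processes.
7. Before rejecting a lot, examine injected mice missing either recombinase, which reveal actual leak.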